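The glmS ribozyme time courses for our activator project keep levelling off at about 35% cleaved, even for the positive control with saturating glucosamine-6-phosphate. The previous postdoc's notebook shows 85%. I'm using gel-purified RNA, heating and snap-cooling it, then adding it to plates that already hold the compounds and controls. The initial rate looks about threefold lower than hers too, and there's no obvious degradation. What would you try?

I'd first refold the RNA in magnesium before it reaches the plate. Dropping from 85% to 35% active RNA would by itself lower the initial rate about 2.4-fold, close to what you see. That suggests the active molecules cleave almost normally and the rest are trapped or defective. Fit both datasets to exponentials with floating endpoints to check.

1. Misfolding is likeliest, because snap-cooling can trap structures that compete with the pseudoknots. Heat for two minutes at 90 °C without magnesium in 50 mM HEPES pH 7.5 and 100 mM KCl. Cool to 50 °C, add 10 mM MgCl2, then cool slowly and allow 15 minutes at assay temperature. Avoid Tris, which weakly activates glmS, and take a zero time point after folding.

2. The RNA preparation may contain a dead fraction. UV shadowing can damage RNA without visible degradation, and a different template or flanking sequence can spoil folding. Compare your construct with hers, then make a batch using a guide lane to locate the band without irradiating it.

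3. The plate conditions may interfere with folding, particularly if the RNA meets concentrated DMSO before mixing or carries over EDTA. Dilute the well contents in buffer first, keep final DMSO near 1%, and desalt the RNA.

To separate these in an afternoon, compare your current treatment with the magnesium refold, each in tubes without vehicle and in your control wells. Use fresh, neutralized 10 mM glucosamine-6-phosphate and sample from 15 seconds to an hour. Include her RNA and exact folding procedure if available. Rescue by refolding points to the first cause, success only with her RNA to the second, and success only in tubes to the third. Also reanneal a plateaued sample after desalting, then restore magnesium and ligand, since a second burst confirms reversible trapping.

If nothing helps, purify fresh transcript natively by size exclusion. Retest any existing hits afterwards, because some may have been helping folding rather than catalysis.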